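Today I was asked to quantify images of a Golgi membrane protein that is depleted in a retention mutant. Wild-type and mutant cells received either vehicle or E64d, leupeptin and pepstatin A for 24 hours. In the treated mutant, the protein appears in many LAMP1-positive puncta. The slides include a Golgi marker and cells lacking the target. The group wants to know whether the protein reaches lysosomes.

Before trusting the location of a rescued protein, I ask whether the treatment could have stopped it along the way. That is a concern after prolonged bafilomycin, which interferes with Golgi acidification and can apparently hold cargo there. These cells received only protease inhibitors, which slow digestion without shutting down the proton pump. That source of confusion is absent, and ordinary colocalization analysis suits the question.

I will set background from the cells lacking the target, then draw lysosomal and Golgi masks from the marker channels. For each cell, I will divide the background-corrected signal in each mask by the whole-cell signal. I will apply identical settings throughout and inspect individual optical sections where the two organelles crowd together. Then I will compare genotypes and treatments across independent cultures.

If the lysosomal share rises with inhibitors and exceeds that in treated wild-type cells, I will report increased lysosomal delivery in the mutant. Faint puncta in the vehicle group would fit digestion of the epitope. I can proceed with the slides I have.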